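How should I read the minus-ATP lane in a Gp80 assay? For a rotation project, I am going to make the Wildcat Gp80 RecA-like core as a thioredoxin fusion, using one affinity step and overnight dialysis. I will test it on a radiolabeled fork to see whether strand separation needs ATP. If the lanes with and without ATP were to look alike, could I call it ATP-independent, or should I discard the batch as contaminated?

Keep the batch and dialyze it some more. At the stage you describe, this fusion can separate strands in vitro without any added ATP, and further dialysis makes it require ATP. The early activity can be substantial, comparable to that of the full-length enzyme with ATP, and supplying ATP sometimes slows it. Even a strong band in your minus lane would therefore justify neither conclusion.

The best current explanation is that the protein brings nucleotide along with it, though nobody needs to settle that for you to proceed.

Start by taking an absorbance spectrum, blanked against the dialysis buffer. Expect A260/A280 to be near 1. Return the protein to dialysis in fresh, cold buffer and measure again at intervals. I cannot give you an established number of hours, so aim for a ratio near 0.6. Treat that as a cue to retest, because absorbance cannot tell you what left the sample or whether some remains.

Next, run a little on 12% SDS-PAGE to make sure that you still have the fusion. Then set up paired reactions at your original protein concentration, one with 4 mM ATP and one with none. Include the fork alone, and a boiled fork to show where the intact free strand runs. If even the ATP reaction is dead, suspect that the protein has been damaged. If both reactions still work, dialyze longer and test for nucleic acid, nucleases and passive melting.

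Two observations would send you elsewhere first. Shortened DNA suggests a nuclease, intrinsic or contaminating, since unwinding does not cut strands. And if an identically purified Walker A mutant is just as active without ATP, look for a contaminant or passive strand binding, because fueled unwinding should need an intact nucleotide site.

Otherwise, once strand release appears only in the ATP lane, use that redialyzed protein for your project and state that it needed ATP following extended dialysis.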